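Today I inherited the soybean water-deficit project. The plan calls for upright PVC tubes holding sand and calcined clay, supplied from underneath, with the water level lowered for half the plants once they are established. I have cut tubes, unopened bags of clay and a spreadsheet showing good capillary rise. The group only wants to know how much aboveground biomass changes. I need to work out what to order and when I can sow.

The natural first move is to fill the tubes and plant, since nobody needs the roots back. But soybean can end up small and shallow-rooted in bare PVC, which would spoil my baseline. I'll order polyethylene tubing and line every column, keeping the lower end open. The effect is unexplained and may not extend to every setup, but I'd want replicated lined and bare tubes to match in shoot mass and root depth before going without.

Sowing must also wait until test plants mature healthily in this clay. Good capillary rise cannot rule out necrotic leaves or premature death.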